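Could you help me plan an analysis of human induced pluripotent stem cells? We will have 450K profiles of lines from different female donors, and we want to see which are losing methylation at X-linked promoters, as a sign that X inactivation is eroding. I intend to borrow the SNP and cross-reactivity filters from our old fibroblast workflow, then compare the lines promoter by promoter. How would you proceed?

Before anything else, join that SNP filter to the 450K manifest and see how many of its probes lie on the X. A filter can remove plenty of autosomal probes and leave your chromosome untouched, as the Chen 2013 polymorphic list does. Since your lines come from different women, a variant that lowers a probe's reading could look like local erosion.

Next, identify the filter's SNP reference and frequency cutoff. A recent annotation should give around 150–180 X probes at a minor allele frequency above 1%. Don't rely on the number alone, because the older Price 2013 list gets there while including variants however rare, and it need not be flagging the same probes.

Your cross-reactivity filter can stay if it comes from Chen, Price or Zhou. Each of those covers about a thousand X probes.

Keep the SNP filter if it is both recent and near the expected count. If it rests on an old reference, or yields only dozens of X probes or none, move to Zhou 2017, repeat the count, and then compare your promoters.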